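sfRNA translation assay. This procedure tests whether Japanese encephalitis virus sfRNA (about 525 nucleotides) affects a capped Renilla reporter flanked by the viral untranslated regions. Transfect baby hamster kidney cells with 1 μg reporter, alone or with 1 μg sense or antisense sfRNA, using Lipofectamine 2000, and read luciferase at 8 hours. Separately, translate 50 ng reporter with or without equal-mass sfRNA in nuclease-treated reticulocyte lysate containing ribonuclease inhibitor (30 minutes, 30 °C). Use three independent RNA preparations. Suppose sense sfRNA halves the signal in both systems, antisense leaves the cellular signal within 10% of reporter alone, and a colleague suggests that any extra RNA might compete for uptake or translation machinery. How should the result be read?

If the conclusion of specific inhibition proved wrong, the cause would have to be something that the sense RNA brings and the antisense control misses. Simple competition fits that description poorly. Antisense adds the same mass, length and charge to the transfection, yet changes the signal by no more than 10%, whereas competition would need to explain 50%. The lysate also has no uptake step. It does lack an antisense arm, but 50 ng of sfRNA is only about 0.3 pmol, and 100 ng of total RNA is a light load for an ordinary reticulocyte reaction. General overloading is unlikely to halve its output.

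Antisense is not entirely inert, because it can pair with the reporter's viral 3′ untranslated region. To conceal competition, however, that pairing would have to roughly double expression and almost exactly cancel the loss. A long duplex is more likely to be neutral or inhibitory, so this is an improbable rescue of the colleague's explanation.

The step least visible to the controls is transcription. A particular template can repeatedly yield double-stranded by-products, which could activate PKR in both cells and lysate, and independent preparations would share that fault. This would require inhibitory contamination in the sense preparations while antisense, made similarly and able to form a duplex with the reporter, did almost nothing. That is possible, but it is not the leading explanation. Gel-purified RNA would test it if the mechanism is pursued.

The result is best read as a roughly twofold, sense-specific reduction in reporter expression, with the lysate supporting an effect on translation independent of delivery. Competition by any extra RNA does not explain the data. Adding antisense to the lysate would complete the comparison, and measuring reporter RNA would separate repression from decay. Sequence-dependent capture of translation factors remains a possible mechanism, and selectivity for viral messages is not yet established.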